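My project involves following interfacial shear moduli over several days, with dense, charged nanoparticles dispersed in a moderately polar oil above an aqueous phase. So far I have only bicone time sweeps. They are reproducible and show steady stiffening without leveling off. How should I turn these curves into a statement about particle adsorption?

An interfacial modulus can keep growing without any adsorption, because sediment also resists the bicone. Polar oils take up water, which may make particles clump and sink even when the interface repels them. A Stokes calculation for individual particles overlooks the clumps, and presaturated oil may produce them earlier.

Begin by finding out how settling depends on water. Leave dispersions in dry, partly wet and saturated oil, and dry oil over your aqueous phase, for a complete run. Keep the vessel material and oil depth the same as in the rheometer, and follow cloudiness and supernatant concentration. Multiply the mass concentration lost by oil depth, then divide by 0.6 times particle density times diameter to estimate deposited monolayers. Where water encourages settling, use dried oil and interpret only the interval before appreciable deposition. Evidence is limited to one system, so determine that interval yourself.

Base any adsorption claim on pendant drop tensions at several pH values, using a particle-free blank and ideally oppositely charged particles. An impurity-free decrease supports it. Flat tension plus cloudiness makes sedimentation the probable explanation for your curves, without excluding sparse adsorption.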